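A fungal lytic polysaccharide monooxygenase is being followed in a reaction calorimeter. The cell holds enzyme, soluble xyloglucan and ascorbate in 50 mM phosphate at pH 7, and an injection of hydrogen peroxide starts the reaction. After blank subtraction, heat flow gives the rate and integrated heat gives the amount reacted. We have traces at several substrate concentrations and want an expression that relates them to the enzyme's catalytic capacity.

Follow one enzyme molecule. It waits 1/(k_red[A]) for ascorbate, A, to reduce its copper. It then makes n cleavages, typically about twenty, at rate v₀ before being reoxidized. Dividing cleavages by cycle time gives

v = n / (1/(k_red[A]) + n/v₀).

When k_red[A] greatly exceeds v₀/n, v approaches v₀ and reduction disappears from the signal. Phosphate can lower k_red about tenfold in some of these enzymes, yet this shows only when ascorbate is scarce or scarce substrate lowers n. Your dilute-substrate traces are therefore the most vulnerable.

Integrated heat also depends on survival. With first-order inactivation and ample reagents, total turnover is v multiplied by mean lifetime. Phosphate can shorten that lifetime while sparing v, so no single factor corrects both.

Repeat the traces in MOPS at matched pH and temperature, calibrating heat per cleavage in each buffer. Compare initial rates and totals separately. If heat flow stops with peroxide remaining, inject fresh enzyme, since renewed heat indicates inactivation. Obtain k_red in each buffer from anaerobic stopped-flow fluorescence, plotting observed rate constant against [A]. Evidence covers few enzymes, and the concentration dependence is inferred for phosphate, so test yours.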